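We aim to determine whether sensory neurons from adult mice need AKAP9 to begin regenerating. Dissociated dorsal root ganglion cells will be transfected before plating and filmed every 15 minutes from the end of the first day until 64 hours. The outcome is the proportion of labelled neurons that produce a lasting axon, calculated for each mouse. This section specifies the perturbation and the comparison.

Remove AKAP9 with fluorescently marked CRISPR knockout, delivered before plating. In rat neurons, the Golgi-displacing fragment is useful at about 24–36 hours but compromises longer survival, making death resemble failed initiation. Knockout works there in time for recordings of this length. Neither behaviour is assured in mice, so we will validate mouse guides by AKAP9 staining at 48 hours and confirm that survival matches non-targeting controls. Blinded scorers will calculate initiation among viable neurons that began without an axon, listing deaths separately.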